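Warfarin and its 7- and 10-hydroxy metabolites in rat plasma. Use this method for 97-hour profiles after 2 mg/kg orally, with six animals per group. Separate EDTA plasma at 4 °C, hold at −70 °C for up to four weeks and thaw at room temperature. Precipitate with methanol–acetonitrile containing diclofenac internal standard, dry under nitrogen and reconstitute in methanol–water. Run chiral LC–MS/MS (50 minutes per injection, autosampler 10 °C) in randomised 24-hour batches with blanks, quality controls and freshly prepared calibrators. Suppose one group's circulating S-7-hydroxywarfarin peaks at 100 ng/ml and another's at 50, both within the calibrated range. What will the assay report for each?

The assay should report peaks near 100 and 50 ng/ml, since both lie within the calibrated range and the calibrators correct for extraction recovery.

Because the calibrators are fresh, any degradation in the study samples would make them read low. That would require appreciable breakdown during four weeks at −70 °C, a thaw and extraction, or about a day at 10 °C. Warfarin and its hydroxy metabolites are robust small molecules under such mild conditions. Chemical and enzymatic reactions are negligible in the freezer, the P450 enzymes that metabolise warfarin are essentially absent from plasma, and precipitation removes most protein before the autosampler wait. Both groups also share the same handling and are injected in random order, so a small fractional loss would leave their ratio intact. Quality controls through each batch would reveal substantial drift.

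The straightforward reading holds. Expect approximately 100 and 50 ng/ml of S-7-hydroxywarfarin, within ordinary assay error of roughly 10–15%, with the twofold difference preserved.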